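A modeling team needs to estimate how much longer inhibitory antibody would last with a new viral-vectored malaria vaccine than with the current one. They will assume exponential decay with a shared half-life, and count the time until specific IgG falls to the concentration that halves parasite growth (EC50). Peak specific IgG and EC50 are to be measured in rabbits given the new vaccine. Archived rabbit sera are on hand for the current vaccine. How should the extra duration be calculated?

With peak concentration C and half-life h, antibody reaches the EC50 after h × log2(C/EC50), provided it starts above it. The gain is therefore:

extra time = h × [log2(C_new/C_current) + log2(EC50_current/EC50_new)].

If the vaccines come from different studies, the EC50 ratio also contains an unknown cohort factor k, which adds h × log2(k) to the answer. Rabbit cohorts on the same vectored malaria regimen can differ two- to threefold in EC50, even after archived sera are reassayed. That translates into roughly one to one and a half half-lives of false gain or loss. Because the evidence is meager, this range is neither a correction factor nor a maximum.

A factor shared by both groups cancels. So randomize one batch of rabbits among the new vaccine, the current vaccine on its original regimen, and negative controls. Match the time from final dose to bleed, and assay everything together. Keep the archive separate, for checking the assay and looking for a shift against the fresh current-vaccine group.

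Give the modelers both ratios, with confidence intervals, from the concurrent groups only.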